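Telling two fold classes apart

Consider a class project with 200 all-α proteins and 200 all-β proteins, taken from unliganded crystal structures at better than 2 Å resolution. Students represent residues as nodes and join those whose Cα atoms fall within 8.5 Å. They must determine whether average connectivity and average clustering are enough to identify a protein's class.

Vary the joining distance before passing judgement on either quantity. At 8.5 Å the classes overlap heavily, yet near 5.5 Å most proteins can be assigned correctly. The probable reason is that short contacts complete triangles in helices but seldom in sheets, whereas long contacts complete them everywhere. Going down to 5.0 Å strips the graph almost to its backbone and destroys the useful pattern.

Construct graphs across 5.0–8.5 Å, with closely spaced values between 5 and 6 Å, and leave adjacent residues connected. For N residues and E edges, average connectivity is 2E/N. Average clustering is the mean of 2t/[d(d−1)], where a residue's d neighbours have t edges among them.

Train a logistic regression on this pair at every distance. Select the distance within the training set, then measure each class's accuracy on unseen families. State how broad the working interval is, and confine any negative conclusion to the distances examined. The procedure does not extend to mixed α+β or α/β folds, which overlap both groups.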